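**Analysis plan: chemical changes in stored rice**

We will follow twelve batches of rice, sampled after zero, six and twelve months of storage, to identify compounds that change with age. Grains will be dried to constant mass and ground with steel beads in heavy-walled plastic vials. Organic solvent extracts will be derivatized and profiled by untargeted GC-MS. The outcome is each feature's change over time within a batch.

**Preparation.** No extraction solvent will enter a used grinding vial. Bead impacts scratch even heavy-walled plastic, from which solvent extracts contaminants. These could obscure coeluting rice compounds, and deleting background features would not recover them. The dry flour will instead be poured into clean, tared glass vials, weighed and extracted there. Beads and adhering flour will stay behind, with no scraping or rinsing.

**Calculation.** Procedural blanks will undergo grinding, a simulated transfer, extraction and derivatization. Features must reach three times their blank intensity to be retained. Abundance will equal peak area divided by transferred flour mass, since using the original grain mass would let uneven handling losses appear as storage effects. Log abundance will be modeled against storage time, with batch as a random effect and false discovery rate control.

**Verification.** Support for this precaution is narrow, and its benefit for rice by GC-MS is uncertain. Beforehand, we will compare the number and summed area of peaks in transferred blanks and blanks extracted in their grinding vials. Rice chromatograms will also be screened for polymer series, because fragments may accompany the flour.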